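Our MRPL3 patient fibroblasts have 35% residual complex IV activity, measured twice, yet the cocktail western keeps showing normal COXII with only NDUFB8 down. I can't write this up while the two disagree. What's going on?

Both results are probably right. Although mtDNA-encoded, COXII can stay normal in fibroblasts with a mitoribosomal defect despite real complex IV deficiency. Residual translation may be enough to maintain a long-lived protein, though that is unproven. Low NDUFB8 with low complex IV activity fits the combined defect expected from MRPL3.

I would first blot for nuclear-encoded COX4, which can fall when COXII doesn't. It runs near NDUFB8, so use a separate membrane. Low COX4 would support your activity result, but a normal band wouldn't overturn it.

COXII and NDUFB8 also run close together, at roughly 22 and 18 kDa, and a cocktail exposure can saturate one or blur the pair. Run COXII antibody alone on a 15% gel, with patient lysate beside 100, 50 and 25% control loads, and probe separately for COXI. Warm samples at 37 °C instead of boiling them. Also confirm that you have the human cocktail, since the rodent version detects COXI.

If the other subunits are preserved too, run blue native PAGE on dodecyl maltoside extracts, probing for complexes I and IV with complex II as the reference. Reduced mature complex IV would reconcile your results by showing that the subunits are present but incompletely assembled.

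If assembly is normal too, revisit the activity. Assay and blot the same harvest, normalise to citrate synthase and use several controls, since one unusually active control can exaggerate a deficit.

Provided the activity is below your reference range, you can write this up as complex IV deficiency with preserved steady-state COXII. The normal band neither argues against pathogenicity nor implies a mild defect, and claims about translation itself need pulse labelling. Adding complex I activity and rescue with wild-type MRPL3 would make the case convincing.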